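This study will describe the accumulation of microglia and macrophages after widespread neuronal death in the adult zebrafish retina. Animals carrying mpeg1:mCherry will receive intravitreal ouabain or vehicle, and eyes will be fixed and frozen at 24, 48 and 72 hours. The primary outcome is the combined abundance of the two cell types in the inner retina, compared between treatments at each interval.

**Cell definition.** L-plastin staining will determine inclusion, and mCherry will never be required. Although the reporter covers virtually every leukocyte in control retina, many apparent macrophages lack it during this period. A reporter-based definition would bias the lesioned group downward.

**Preparation.** We will cut 5 µm cryosections and retain their neighbours. Slides will receive 20% goat serum for 30 minutes, titrated rabbit anti-zebrafish L-plastin overnight, a far-red secondary for one hour, and DAPI. Red photoreceptor autofluorescence will not be scored as reporter.

**Sampling.** In three or four non-adjacent sections per animal, we will trace the region from the base of the outer nuclear layer to the base of the ganglion cell layer. Where the latter is lost, the edge of dense DAPI staining will serve instead. Each intact nucleus within L-plastin-positive cytoplasm will count once. Engulfed pyknotic nuclei will be excluded.

**Calculations.** Cells per 100 µm will equal 100 × count / length in µm, measured along the base of the outer nuclear layer. We will avoid densities per area because damaged retina swells and thins. Sections will be averaged within each fish. For every interval, we will also report the reporter-negative fraction, 1 − (double-positive cells / L-plastin-positive cells), since its size is not established. This fraction will not be interpreted as a measure of recruitment.

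**Identity.** At all three intervals, retained sections will be stained for Mpx and with H&E. Irregular outlines, vacuoles and ingested debris will indicate macrophages, while banded or segmented nuclei will indicate neutrophils. H&E shows ramified microglia poorly. If macrophage morphology dominates and neutrophils are rare, totals will be reported as approximate microglia plus macrophages. If not, we will subtract neutrophil density or report total leukocytes.

**Limitations.** Support for this approach comes from a single lesion model and few animals. Our checks will neither trace lineage nor exclude lymphocytes.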